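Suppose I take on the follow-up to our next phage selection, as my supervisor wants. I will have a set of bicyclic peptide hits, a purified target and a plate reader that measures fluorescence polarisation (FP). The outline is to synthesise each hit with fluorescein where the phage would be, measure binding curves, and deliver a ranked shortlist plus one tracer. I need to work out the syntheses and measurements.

A quick ranking from those curves could put an excellent binder at the bottom. A low nanomolar peptide can look micromolar with fluorescein on its phage-fused C-terminus while remaining low nanomolar with the dye on its N-terminus. That is established for a lone peptide against E. coli PBP3, and I have no basis for guessing how common it is. The dye or linker might clash with the target, though a faulty preparation or a dye that stays mobile on binding could also explain it. I can proceed without knowing.

First, I'll make the hits unlabelled. This matters most, since it takes the dye out of the ranking.

Second, I'll measure them by surface plasmon resonance (SPR), or by competition FP if a known tracer exists. For competition, I need to see a known binder displace the tracer dose-dependently. Competition only detects peptides that interfere with tracer binding, so hits that could bind elsewhere go to SPR.

Third, I'll watch for values bunching at the floor set by target concentration. With about 10 nM protein, competition cannot rank low nanomolar binders. I'll try SPR for those, trusting it when reference-subtracted curves fit well and independent repeats agree closely enough to separate the peptides.

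Fourth, I'll label my tracer candidate at each terminus separately, titrate target against both forms in the same assay, and take the better one. Simply switching to N-terminal labels would be another untested assumption, and the comparison costs just one more synthesis.

Finally, I'll compare labelled and unlabelled affinities, looking for large gaps, since FP and SPR differ in method and often in buffer and temperature. Where they broadly agree, the dye can stay, even on the phage-fused end. Where the unlabelled peptide is also weak by SPR, I'll drop it. Where it is far tighter, I'll keep the hit and move or redesign the label.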